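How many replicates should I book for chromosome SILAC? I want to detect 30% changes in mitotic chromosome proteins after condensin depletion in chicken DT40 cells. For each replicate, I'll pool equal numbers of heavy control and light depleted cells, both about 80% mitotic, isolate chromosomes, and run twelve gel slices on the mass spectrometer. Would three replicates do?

Before counting runs, ask whether both populations pass through your isolation equally well. An enrichment that favours intact structures undercounts damaged ones, and repeats that error in every replicate. In flies lacking parkin, isolating mitochondria hides most of a damage signal, probably because the damaged organelles enter discarded fractions.

Condensin depletion appears to make chromosomes fragile, and mixed cells yield only about half as much mutant material as control. Unchanged chromosome proteins would therefore drop by more than the 30% you hope to detect. Scaling to histone H4 afterwards isn't a dependable repair.

Build each replicate from separate isolations instead. Pool about three preparations per condition, growing extra depleted cells to cover losses. Assay each pool with PicoGreen, mix equal amounts of DNA, confirm that histone ratios sit near one, and then normalise to H4. Three replicates thus means about eighteen isolations. Whether three suffice depends on the scatter between them, so trust a 30% change only if it recurs in independent pools.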